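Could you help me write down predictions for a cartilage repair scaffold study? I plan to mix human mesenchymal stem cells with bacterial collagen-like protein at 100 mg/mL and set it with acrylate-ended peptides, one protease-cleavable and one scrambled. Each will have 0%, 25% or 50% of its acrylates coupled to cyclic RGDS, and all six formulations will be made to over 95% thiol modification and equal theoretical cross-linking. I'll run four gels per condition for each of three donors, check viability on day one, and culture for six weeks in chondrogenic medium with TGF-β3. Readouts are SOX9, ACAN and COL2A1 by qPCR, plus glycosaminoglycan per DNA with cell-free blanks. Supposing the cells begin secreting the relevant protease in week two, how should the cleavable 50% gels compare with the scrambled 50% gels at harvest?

The timing matters here. RGDS supports early attachment and survival, but sustained integrin engagement tends to favour a spread, fibrous phenotype. Protease secretion from week two should release RGDS from the cleavable gels after it has done its early job, while the scrambled gels keep presenting it.

One concern is that cleavage also removes cross-links, so the gels could disintegrate or leak glycosaminoglycan. To reverse the comparison, that loss would have to outrun matrix deposition. With 100 mg/mL protein, delayed secretion and cleavage concentrated around cells, local loosening is more likely, and that generally helps matrix accumulate.

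The other concern is attribution, since equal starting cross-linking won't stay equal. The 50% comparison combines RGDS removal with network remodelling, but your 0% pair estimates the effect of remodelling alone, so the design already addresses this.

I would predict similar day-one viability, followed at six weeks by higher ACAN and COL2A1 expression and more blank-corrected glycosaminoglycan per DNA in the cleavable 50% gels. SOX9 should also be higher, although this earlier marker may differ less by harvest. A larger cleavable advantage at 50% than at 0% would support a specific benefit from making RGDS temporary.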